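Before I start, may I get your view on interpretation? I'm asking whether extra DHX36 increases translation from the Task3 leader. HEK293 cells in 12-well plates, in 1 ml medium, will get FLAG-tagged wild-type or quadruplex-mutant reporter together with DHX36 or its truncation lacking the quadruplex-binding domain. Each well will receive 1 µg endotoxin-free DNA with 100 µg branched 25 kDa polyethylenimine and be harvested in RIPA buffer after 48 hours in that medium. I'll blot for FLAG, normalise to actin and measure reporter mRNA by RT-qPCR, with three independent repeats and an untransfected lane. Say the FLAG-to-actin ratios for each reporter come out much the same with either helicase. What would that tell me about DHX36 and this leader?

Let's follow the reporter from plasmid to band. We first mix 1 µg DNA with 100 µg PEI, although roughly 2 to 3 µg would package it. Nearly all the polymer therefore stays free, at close to 100 µg/ml for 48 hours. Branched 25 kDa PEI damages plasma and mitochondrial membranes, with substantial toxicity at roughly 10 to 20 µg/ml, so we are well beyond what HEK293 cells tolerate.

Next we need transcription and translation, but most cells will be dying within hours. Their protein and RNA leak out or leave with the detached cells when we remove the medium. Our RIPA lysate then holds debris and a few survivors, and dividing faint FLAG by faint actin cannot recover the biology. RT-qPCR samples the same remnants. Could helicase overexpression itself be toxic? Possibly, but that would be minor beside PEI injury in every transfected well.

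Similar ratios would therefore tell us essentially nothing about DHX36 and this leader. We should expect stripped wells and little or no FLAG, with only the untransfected lane looking healthy. Let's check whether 100 µg is a unit error, titrate about 1 to 3 µg PEI per µg DNA, and change the medium after 4 to 6 hours. Once viability and expression of both helicases are confirmed, we can compare reporter protein per mRNA.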